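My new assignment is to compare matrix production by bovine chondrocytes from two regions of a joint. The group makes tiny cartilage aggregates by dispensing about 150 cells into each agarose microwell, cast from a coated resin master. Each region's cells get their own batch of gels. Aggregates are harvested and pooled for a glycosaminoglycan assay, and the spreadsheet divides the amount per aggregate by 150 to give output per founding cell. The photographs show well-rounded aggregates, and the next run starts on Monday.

I should measure how many cells actually join each aggregate before dividing by anything. Until I have seen clear walls, the number dispensed is only a maximum.

Chondrocytes shouldn't stick to agarose, but releasing the master can leave tears that catch them, and the coating doesn't rule that out. Between a tenth and a half might never reach the aggregate in time, since most caught cells stay there for days. The rest would still round up nicely. Losing half would halve the apparent output per cell, and unequal damage between gel batches could pass for a difference between joint regions.

Here is what I'll do on Monday.

1. I'll keep each suspension stirred and count the cells in about ten trial dispenses.
2. I'll seed fluorescently labeled cells into several spare wells from each gel batch. At one defined starting time, I'll focus all the way from the opening to the floor and count everything outside the aggregate. This is the essential information our photographs lack.
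3. I'll calculate founding cells as delivered cells minus outside cells, and the collected fraction as founding cells divided by delivered cells.
4. I'll check that answer against nuclear counts in a few young aggregates, before appreciable division.
5. I'll normalize matrix output to founding cells, and list seeded and founding numbers separately with standard deviations, well numbers and the time.

If losses are large or erratic, I can try shaping wells with air. I'd put 100 µL of 1.5% agarose at 40 °C into each well of a 96-well plate, center a flat-tipped needle with a 260 µm bore 3 mm above it, and blow filtered 25 °C air at about 10 L/min for 30 seconds. I'd adjust flow and distance together to get a cavity without oscillation, then image to see whether cells settle within minutes.

The loss estimate has little behind it and may not hold for chondrocytes, so I won't rescale old results. I'll label those as output per cell seeded, with incorporation unmeasured.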